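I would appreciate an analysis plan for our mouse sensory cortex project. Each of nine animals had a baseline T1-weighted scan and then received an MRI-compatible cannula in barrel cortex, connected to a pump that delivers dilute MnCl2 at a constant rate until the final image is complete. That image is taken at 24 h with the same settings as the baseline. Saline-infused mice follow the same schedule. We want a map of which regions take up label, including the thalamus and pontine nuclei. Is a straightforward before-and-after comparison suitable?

Yes, compare the 24 h images with baseline in the usual way.

A lone late scan is misleading after a single nanoliter injection. Manganese then reaches even the brainstem within a few hours, the deposit nearly empties within a day, and direct targets can fade before you look. Your pump runs through the final scan, so the source is continually replenished. Direct targets should still be receiving manganese, and you have no reason to expect that loss of supply. At roughly 5 mm/h, there is also ample time to reach the pons.

1. Verify delivery and cannula position in every mouse. Confirm that the site is still loaded at 24 h, remembering that concentrated manganese can produce a dark core with a bright rim.
2. Correct the images for coil shading, align each pair, and register them to a common atlas.
3. Normalize intensities to a reference outside the labeled pathways, such as an external phantom.
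4. Draw bilateral regions about 0.3 mm wide in the thalamus, pontine nuclei and other candidates, using anatomy to place them.
5. Calculate percent enhancement as 100 × (S(24 h)/S(baseline) − 1), where S is mean regional intensity.
6. Fit a mixed model with treatment, time and their interaction, and with animal as a random effect. The interaction tests whether manganese adds signal beyond surgery and saline.
7. Repeat the test voxel by voxel with false discovery rate control. Report extent, meaning significant voxels divided by all voxels in the structure, separately from intensity.
8. Inspect the ventricles and the tissue around the cannula for spillover, and check histology for local damage that could impair transport.

Describe the result as accumulation after one day of infusion. It may include relayed label, so it does not prove direct connections. Timing under sustained delivery depends on the dose, and a short pilot series will show whether a faint target needs longer.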